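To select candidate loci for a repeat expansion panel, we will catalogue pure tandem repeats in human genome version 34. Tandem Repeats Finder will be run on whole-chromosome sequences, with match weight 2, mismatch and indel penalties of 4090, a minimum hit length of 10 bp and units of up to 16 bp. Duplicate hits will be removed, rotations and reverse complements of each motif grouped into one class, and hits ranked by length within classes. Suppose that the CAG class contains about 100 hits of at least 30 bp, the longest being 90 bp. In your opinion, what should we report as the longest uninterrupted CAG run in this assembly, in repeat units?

Report 30 repeat units, which is 90 bp divided by the 3 bp motif.

Tandem Repeats Finder normally tolerates interruptions, which would make length a poor guide to purity, but these settings exclude them. A 90 bp run earns only about 180 points, whereas one mismatch or indel costs 4090. Offsetting a single interruption would take more than 2,000 matching bases, so an interrupted tract of this size will be reported as its separate pure segments.

Because rotations and reverse complements are grouped, the run may read as CAG, CTG or a rotation of either. Describe it as the assembly's longest uninterrupted CAG/CTG-class run, at 30 units.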